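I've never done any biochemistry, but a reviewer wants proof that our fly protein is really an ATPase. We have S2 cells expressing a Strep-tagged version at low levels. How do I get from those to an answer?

I'd purify it alongside a catalytically dead mutant (Walker B E to Q, if applicable) and compare ATP hydrolysis, since contaminating ATPases are the reviewer's likely worry.

1. Lyse 100 to 200 mL of each culture, plus untransfected cells, in cold 50 mM HEPES pH 7.5, 150 mM NaCl, 0.5% Triton, protease inhibitors and avidin.
2. Bind cleared lysate to 50 µL Strep-Tactin XT, wash thoroughly, and elute with 50 mM biotin without detergent. Match amounts by gel.
3. That day, incubate with 100 µM ATP and 5 mM MgCl2 at 25°C, sampling over an hour.
4. Measure ADP with ADP-Glo, including a buffer blank.

You want signal rising well above both controls in three preparations. If the mutant is active too, add an ATP/magnesium wash to remove chaperones. If nothing is active, try assaying directly on freshly washed beads with the same controls, since a fragile enzyme can occasionally lose activity during elution.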